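The film of liquid on cultured lung cells can be several times deeper in one cell line than in another. Nanoparticles landing on a deep film have farther to travel, which possibly delays their arrival underneath and makes the cells themselves look sluggish at carrying them.

Psychologists, meanwhile, often count it a success when someone labels a slightly altered photograph "new". But a viewer who never retrieves the original gives that answer too, so lapses inflate the tally. In both fields, a number named after one ability is open to another influence.

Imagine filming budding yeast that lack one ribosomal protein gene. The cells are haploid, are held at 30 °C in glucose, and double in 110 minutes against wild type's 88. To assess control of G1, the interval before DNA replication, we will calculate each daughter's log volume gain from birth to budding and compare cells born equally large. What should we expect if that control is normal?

An accumulated total depends on speed as well as time, so groups with different speeds can diverge while keeping identical schedules. What film depth may do to transport, and forgetting does to discrimination, growth rate does to this measure of control. Log gain is specific growth rate multiplied by G1 duration. Expect the mutant to fall about 20% short, just as though it had lost an inhibitor of division.

One might think slow cells would linger to make up the difference. As a matter of observation, yeast daughters of a given birth size barely change their G1 duration over doubling times of 86–124 minutes. Provided that genetic slowing acts like nutritional slowing, the mutant should therefore be normal by the clock. Time at least 100 daughters per strain, split their shared birth-size range into ten bins, and average the differences in median duration. Report that score, in minutes, as the test of G1 control.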